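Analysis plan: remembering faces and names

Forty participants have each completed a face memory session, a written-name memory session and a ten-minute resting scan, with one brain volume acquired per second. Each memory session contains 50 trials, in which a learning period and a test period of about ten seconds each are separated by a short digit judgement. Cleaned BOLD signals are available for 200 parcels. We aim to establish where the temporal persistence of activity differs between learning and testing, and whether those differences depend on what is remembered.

**Basis of comparison.** We will estimate Hurst exponents (H) by detrended fluctuation analysis of joined segments. Splicing brief, phase-locked segments usually lifts H above the intact task value and can erase most of the gap between task and rest. A contrast with an intact run would thus mix cognition with processing. All cognitive conclusions will rest on series with matching segment length, total length and fitting range.

**Series.** For each parcel, material and phase, we will extract ten volumes from every stimulus onset and concatenate them chronologically into 500 points. The reference will consist of 50 ten-volume resting segments joined in random order.

**Estimation.** Each series will be demeaned and cumulatively summed. We will subtract a quadratic fit within windows of s points and define F(s) as the root-mean-square residual. After averaging F(s) across sessions for each parcel and condition, we will fit log F(s) = H log s + c over one range of small scales that is linear in all conditions.

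**Contrasts.** Learning will be compared with testing, faces with names, and each with the segmented reference. These contrasts will be made parcel by parcel, since global means can conceal large local effects. We will obtain uncertainty by resampling participants and correct for multiple comparisons.

**Validation.** Randomising single time points should return H near 0.5, although randomising segments need not. The spectral exponent should approximate 2H − 1 unless nonstationarity distorts it. Evidence for the rise is limited, and it may vary with timing and regional engagement, so we will measure it here. As exploratory controls, we will refit intact runs on the same scales and cut rest with the task's timing as far as its duration allows.

**Interpretation.** H will describe relative short-scale structure, including any contribution from the digit judgement. We will not infer long-range memory within a phase, or disengagement from a global value close to rest.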